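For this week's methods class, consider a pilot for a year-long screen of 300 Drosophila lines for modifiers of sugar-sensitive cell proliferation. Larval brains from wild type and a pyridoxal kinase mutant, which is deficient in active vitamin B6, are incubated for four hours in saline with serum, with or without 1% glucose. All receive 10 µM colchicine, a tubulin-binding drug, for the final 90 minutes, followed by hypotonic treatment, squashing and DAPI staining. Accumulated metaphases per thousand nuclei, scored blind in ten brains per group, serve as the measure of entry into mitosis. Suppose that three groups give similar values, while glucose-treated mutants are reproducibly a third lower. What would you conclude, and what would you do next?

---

The tempting reading is that glucose reduces mitotic entry when active vitamin B6 is scarce. However, the count reflects cells already in mitosis when colchicine arrives, plus those entering, minus those leaving or becoming unrecognisable. It measures entry only if arrest holds equally well in all four groups.

Scoring bias is an unlikely explanation because the slides were read blind and the result repeats. A general effect of glucose or osmolarity should appear in wild type, and a fixed difference in brain composition should appear in untreated mutants. Neither does. Those comparisons support a real interaction, but they cannot exclude an interaction with the arrest itself.

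That possibility deserves attention. Colchicine holds cells only if it disrupts the spindle and the spindle checkpoint sustains the block. Metabolically stressed mutants might respond less to the drug or slip out of mitosis sooner, giving a third fewer metaphases with entirely normal entry. Nothing supplied shows that this happens, but nothing tests it. Anaphases on the slides would reveal a leaky block, yet their absence would not clear the assay, since slippage can return cells directly to interphase.

There is also a good case for the original reading. As a matter of background knowledge, B6 supports thymidylate synthesis, and sugar aggravates chromosome breakage in B6-deficient flies. Such damage could delay entry. It could equally leave some metaphases too shattered to score, so biological plausibility does not settle the matter. A screen based on the wrong reading could spend a year finding modifiers of arrest or chromosome integrity.

The supported conclusion, held with confidence, is that glucose lowers metaphase accumulation specifically in the mutant. Reduced entry is plausible but unproven. Before screening, repeat the four groups with a fluorescent histone and film the brains through the same 90 minutes of colchicine, counting entries into mitosis and following each arrested cell. If entries fall by about a third and arrest holds equally, proceed with the squash assay. If entry is normal, replace the readout before committing the 300 lines.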